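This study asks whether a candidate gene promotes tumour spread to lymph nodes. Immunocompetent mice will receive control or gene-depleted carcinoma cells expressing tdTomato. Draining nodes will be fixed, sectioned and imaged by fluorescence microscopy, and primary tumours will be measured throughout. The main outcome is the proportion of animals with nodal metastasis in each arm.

A simple count of red cells would label some metastasis-free nodes positive and shrink any difference between arms. Follicular dendritic cells accumulate tumour-derived tdTomato independently of spread, and because they lack CD45, removing leukocytes leaves them in the count.

We will therefore outline follicles with IgD, locate these cells with CD21/35, and exclude reticular fluorescence that follows their networks. A blinded reader will score only intact, nucleated, reporter-filled cells, disregarding macrophage puncta. Nodes will be harvested at equal primary tumour sizes so that growth differences are not mistaken for differences in dissemination.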